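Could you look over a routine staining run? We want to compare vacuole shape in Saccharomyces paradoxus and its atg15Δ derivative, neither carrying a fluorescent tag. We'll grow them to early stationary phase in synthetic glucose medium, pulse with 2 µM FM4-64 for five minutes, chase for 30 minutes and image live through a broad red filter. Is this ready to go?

A broad filter usually prompts questions about bleed-through, but you have no second label to leak into it.

I'm less comfortable with taking one look at nearly resting cells on a schedule developed for growing ones. When the allowance is too short, you can't tell "not yet" from "never". People tracing nerves in sea slugs meet this problem: they tie a nerve expecting a staining change overnight, but the informative fading takes about three days.

Your half hour could be their overnight wait. Dye caught between the surface and the vacuole would appear as scattered spots, and you might describe intact vacuoles as fragmented.

In S. cerevisiae, 30 minutes is adequate for log phase, but early stationary wild type takes about three hours. Its atg15Δ and pep4Δ mutants take longer, frequently retaining surface and punctate dye at that point. The evidence is qualitative and the cause unknown, so treat this as something to check in your species.

Please run a pilot first. Keep your pulse, use each culture's cell-free spent medium throughout, and add three-, four- and five-hour chases. Choose a time for each strain by confirming rims against transmitted light. If the times differ, start the slower strain earlier so that both are imaged at one culture age, and include wild type at the longer chase.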